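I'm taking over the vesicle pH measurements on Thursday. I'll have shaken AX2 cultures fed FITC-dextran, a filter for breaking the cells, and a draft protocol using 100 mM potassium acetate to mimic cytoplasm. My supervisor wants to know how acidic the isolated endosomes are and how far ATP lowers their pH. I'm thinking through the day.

Each reading comes from dye in a vesicle that has been through lysis, pelleting and resuspension, so it reflects that handling too. Our acetate buffer is far above the roughly 25 mM monovalent ions beyond which AX2 vesicles stick together and lose acidity. Not every lab gets the same result, so I need my own check.

I'll make 20 mM HEPES/Tris pH 7.3 with 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. It delivers mildly acidic vesicles, even if its advantage over salt wasn't directly measured. Half of each of three cultures goes into this and half into acetate, matched for osmolarity, pH and time. I'll keep the differential spins short and at 4 °C.

Then I'll look for clumps, wash into low salt and read straight away, including 2 µM nigericin controls. Adding 1 mM ATP should lower pH about 0.3 units, but I won't treat it as a repair. No gradient in either means troubleshooting. Otherwise, I'll use sucrose unless acetate matches it on acidity and dispersal.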